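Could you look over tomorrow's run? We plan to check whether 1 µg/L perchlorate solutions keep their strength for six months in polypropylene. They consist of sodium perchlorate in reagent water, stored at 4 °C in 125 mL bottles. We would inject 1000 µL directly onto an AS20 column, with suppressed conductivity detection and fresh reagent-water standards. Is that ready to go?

You are measuring a trace in a large, untreated portion against clean standards. That arrangement gives low results when a sample brings along interfering substances that the standards lack.

In tap water, ordinary chloride, sulfate and other anions form a large peak whose tail can distort perchlorate. Near 1 µg/L the reading can fall by 30–50%, more so with larger injections and lower concentrations, hiding an exceedance. Laboratories differ on this, so anyone analysing tap water should check with a low spike.

Your solutions, however, are made in reagent water, just like your standards. They have no load of major anions to produce that tail. Keep the 1000 µL injection for its sensitivity, calibrate as planned, and compare the stored solutions directly with the fresh ones.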